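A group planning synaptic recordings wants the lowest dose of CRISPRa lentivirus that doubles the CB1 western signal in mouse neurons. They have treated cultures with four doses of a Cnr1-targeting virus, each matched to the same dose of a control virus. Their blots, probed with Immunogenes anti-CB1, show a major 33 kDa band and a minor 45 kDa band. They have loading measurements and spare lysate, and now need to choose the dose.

The chosen dose depends on which signal has to double. Write the control intensities as U for the upper band and L for the lower. Activation generally multiplies U by about two to five while leaving L almost untouched. Both may vanish in a knockout, but needing a gene does not imply tracking its output.

At dose d, the lane therefore contains U × F(d) + L, where F(d) is the upper band's fold change. Setting this equal to 2(U + L) shows that the total doubles only when

F(d) = 2 + L/U.

If L is five times U, that demands a sevenfold rise. Using the total would push the group toward needlessly high doses, and using L would reject them all.

They should estimate F(d) directly. After establishing linear exposures with diluted lysate, they divide the loading-normalized 45 kDa signal by its mean in dose-matched controls. They then choose the lowest dose that reliably reaches two, reporting 33 kDa alongside it. Because laboratories have had mixed results, they should retest that dose in new cultures, adding a second antibody.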